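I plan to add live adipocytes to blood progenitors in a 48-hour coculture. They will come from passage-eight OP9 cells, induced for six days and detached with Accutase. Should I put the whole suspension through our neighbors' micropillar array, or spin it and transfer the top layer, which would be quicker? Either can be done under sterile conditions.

The quicker route commits you to one fraction before you know what is in it. If the target behaves unexpectedly, a routine separation becomes a way of throwing it out. The immune protein BAFF, mixed with its soluble receptor, precipitates on ice for unknown reasons, so keeping the liquid after a cold spin loses nearly all the complex.

Your loss would also be at the bottom of the tube, leaving your cocultures almost without adipocytes. Expect day-six OP9 to pellet at all stages, roughly 7–40 µm, with many cells over 35 µm. Some cultures, such as C3H10T1/2, can give a floating layer to harvest and wash, but the difference is unexplained.

Use the array, after spinning a small sample and checking both top and pellet for nucleated, lipid-rich cells. Gaps of 42 µm with a one-fifteenth row shift give a cutoff near 19 µm, which you should calibrate with your own cells. Stir and filter the input, then spin gently to undo the roughly fortyfold dilution.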